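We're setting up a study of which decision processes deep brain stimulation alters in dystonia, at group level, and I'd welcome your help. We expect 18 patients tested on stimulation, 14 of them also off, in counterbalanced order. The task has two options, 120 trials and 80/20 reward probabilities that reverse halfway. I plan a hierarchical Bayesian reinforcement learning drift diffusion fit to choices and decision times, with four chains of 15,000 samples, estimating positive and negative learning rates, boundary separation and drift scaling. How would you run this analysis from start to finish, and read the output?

Let's imagine our chains converge beautifully and we still name the wrong process. One route is parameter trade-off, since learning rates and drift scaling both affect how consistently people choose. To spoil the answer, that would have to be strong enough to move a group effect from one parameter to another. But decision times constrain boundary and drift, the reversal informs learning rates, and we pool nearly 4,000 trials. Individual estimates will be noisy, but group estimates unrelated to the truth are unlikely.

The other route is movement. Stimulation may change how quickly patients press the button, and a model with nowhere to put that could call it a boundary change. Even tens of milliseconds could matter, but letting the model's usual non-decision time vary with stimulation largely handles it, because a motor delay shifts the response time distribution while a boundary change also alters its spread and accuracy.

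So we go ahead. We first remove omissions and anticipations by preset rules, then plot choices around the reversal and response time distributions. We reset values for each run, update them with separate positive and negative learning rates, and set drift to the scaled value difference. All 18 patients enter one model, with patient-level baselines, a within-patient stimulation effect on each parameter including non-decision time, an order term and weakly informative priors. The 14 paired patients supply most of the contrast. We run the four chains, discard warm-up, and require R-hat below 1.01 and ample effective sample sizes. Next we check that simulated behaviour reproduces our plots, compare against a single-learning-rate model, and refit simulated datasets of our size, changing one parameter at a time to confirm recovery. Finally, we report each group on-minus-off posterior with its 95% credible interval. A lower boundary means less evidence before committing, lower drift scaling means weaker use of learned values, and altered learning rates mean different updating after better or worse outcomes than expected. We read wide intervals spanning zero as unresolved, and all effects as applying to the washout period used.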